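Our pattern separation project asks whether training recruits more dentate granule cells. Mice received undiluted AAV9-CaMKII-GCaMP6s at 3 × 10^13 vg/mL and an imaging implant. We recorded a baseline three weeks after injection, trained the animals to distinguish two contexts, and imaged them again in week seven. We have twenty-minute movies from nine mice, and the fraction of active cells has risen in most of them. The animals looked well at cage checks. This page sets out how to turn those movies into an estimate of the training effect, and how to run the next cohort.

The post-training movies fall in week seven of strong GCaMP6s expression in granule cells. Such expression can raise excitability and cause generalized seizures, typically in weeks 6–8. A simple before-and-after comparison could therefore credit training with an effect of the indicator.

1. Add untrained mice with the same virus, dose and implant, and image them at the same times after injection. Estimate the training effect as the change in trained mice minus the change in untrained mice. The existing movies alone cannot separate learning from time spent expressing the indicator.
2. Inspect each movie's population fluorescence for huge events that build slowly, rise sharply, hold a long plateau and decline. These suggest seizures. Their absence from twenty minutes of imaging clears nobody, and neither does a normal late check, since seizures mostly subside.
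3. Report affected mice and analyze them separately, because their activity may reflect epilepsy.
4. Switch the next cohort, including its untrained group, to GCaMP6f. This is the most valuable change, since it rarely provokes seizures, and it is worth losing some small transients. Changing only the promoter is not dependable protection.
5. Pilot a dilution series with the implant for the whole schedule, and adopt the lowest usable dose. This is mandatory if GCaMP6s must stay. Diluting it about fiftyfold can remove most of the risk, but you must establish whether cells remain measurable.
6. Collect EEG, EMG and video for 24–48 hours every week from pilots and GFP controls, which account for surgery and virus. Start early, as implants may bring onset forward to weeks 2–4.
7. Calculate 19–23 Hz power in 5-second windows advanced by 2 seconds. Flag excursions above 2–3 standard deviations and inspect each, since artifacts also cross thresholds.

The supporting evidence is thin, and effects on learning itself are untested. Let your own recordings decide whether a preparation, even GCaMP6f, is acceptable.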